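Can two good fits to the same experiment disagree? In NMR titrations, chemists estimate binding strength by following a proton's signal as a partner molecule is added. For weak binders, another proton on the same molecule can give a value different enough to reorder the candidates. Nobody knows why. The general difficulty is that precision along one analytical route conceals how much depends on the route.

**Worked case**

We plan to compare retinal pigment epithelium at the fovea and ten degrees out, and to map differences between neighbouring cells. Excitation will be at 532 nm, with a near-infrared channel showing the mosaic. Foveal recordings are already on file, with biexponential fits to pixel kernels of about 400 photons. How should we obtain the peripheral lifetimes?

Half of this comparison comes with an analysis already attached. If the other half gets a different one, the resulting shift appears in neither set of error bars. Grouping photons by kernel or by cell corresponds to selecting a proton, although no physical mechanism is shared.

The direction must be learned from retinal data, where cell pooling can give longer mean lifetimes, possibly because kernels contain too few late photons to define the slow decay. Pooling only the periphery could thus invent or exaggerate an outward increase.

Treat both locations alike. Segment the near-infrared image, discard incomplete cells and one-pixel borders, and sum the raw histograms. Fit two exponentials by maximum likelihood, with at least 300 photons. Experience differs among laboratories, and the offset can change with brightness and estimator, so also fit kernels and report paired differences. Map neighbouring cells with phasor coordinates, the decay's normalised cosine and sine sums, which repeat far better than individual fit components.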